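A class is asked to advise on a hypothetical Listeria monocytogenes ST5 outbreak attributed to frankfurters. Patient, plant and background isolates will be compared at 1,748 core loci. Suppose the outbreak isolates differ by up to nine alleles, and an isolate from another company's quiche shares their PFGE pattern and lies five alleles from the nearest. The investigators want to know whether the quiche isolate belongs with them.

Question 1: Does being five alleles away establish membership?

No. In ST5, an isolate with no known link can resemble outbreak members more closely than some resemble each other. The usual pictures can reinforce that impression: core genome UPGMA can draw it within the outbreak clade, and a minimum spanning tree can hide the division.

Question 2: Which analysis should the class request?

It should request a neighbor-joining tree with an ST5 outgroup, and read membership from the clade. The input should be assembly-based or summary allele calls, with missing loci ignored pairwise, because the method can fail on assembly-free calls alone. A whole-genome MLST or SNP phylogeny then provides confirmation. Either can separate isolates this close.

Question 3: If both trees put the quiche isolate outside, what should the class advise?

That placement still allows a common ingredient supplier, so the decision also needs patient exposures and both companies' purchasing records. The class should advise keeping the quiche isolate off the outbreak list while investigators trace those ingredients.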